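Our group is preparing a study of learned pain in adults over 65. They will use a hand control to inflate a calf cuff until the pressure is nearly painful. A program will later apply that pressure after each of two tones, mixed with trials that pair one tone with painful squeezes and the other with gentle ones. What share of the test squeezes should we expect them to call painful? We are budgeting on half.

Your volunteers choose the pressure themselves but judge it later under computer delivery, among conditioning trials. With lower-back electrical pulses and vibration cues in healthy young adults, that arrangement gives roughly three quarters painful reports. The figure may not transfer to cuffs or older people, so treat an excess as a risk and measure your own rate.

Pilot the complete session and average the proportion painful across tones. Keep the pressure if that stays near half. If it is much higher, try a lower calibration target and pilot again before recruiting.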